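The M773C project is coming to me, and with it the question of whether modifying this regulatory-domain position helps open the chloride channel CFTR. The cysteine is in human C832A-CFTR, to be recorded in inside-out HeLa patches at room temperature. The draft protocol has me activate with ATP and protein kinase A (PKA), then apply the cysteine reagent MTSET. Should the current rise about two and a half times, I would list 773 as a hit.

What catches my eye is that MTSET comes after PKA. Under those conditions, C832A-CFTR in HeLa patches gives two to three times more current with no engineered cysteine at all, so my supposed hit would look just like the parent. Even the nearby mutants Q767C and T774C resemble the parent in that order, although they rise roughly ten- to twentyfold when treated before PKA.

Because laboratories disagree about the parent's response, I will first compare 50 µM MTSET with vehicle on our own C832A-CFTR, both before and after PKA.

Then I will reverse the draft's order for parent and mutant alike. Each patch gets more than three minutes in 1 mM ATP, 50 µM MTSET to a plateau, a wash that retains ATP, and finally 75 nM PKA. The early currents will be tiny, so leak must come off before I calculate anything. I will divide the current after MTSET by the ATP-only current, and separately by the PKA plateau.

Position 773 goes on the hit list only if its response is plainly different from the parent's.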